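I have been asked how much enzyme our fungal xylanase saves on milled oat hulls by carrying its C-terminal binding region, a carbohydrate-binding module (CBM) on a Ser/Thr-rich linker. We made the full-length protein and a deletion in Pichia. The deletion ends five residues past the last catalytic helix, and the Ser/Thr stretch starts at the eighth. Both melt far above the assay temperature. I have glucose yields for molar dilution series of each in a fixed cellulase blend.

A deletion's dose curve reflects everything still attached to the catalytic domain. A leftover glycosylated linker can hinder biomass hydrolysis and inflate the apparent CBM benefit, although reports are mixed and I would test any such construct against the bare domain. Checking our boundary, I see that this deletion already is the bare domain. It stops before the linker, keeps its final helix and is stable. The usual comparison therefore stands. I will interpolate the doses giving equal glucose, divide the deletion's by the full-length enzyme's, and report the binding region's net benefit.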